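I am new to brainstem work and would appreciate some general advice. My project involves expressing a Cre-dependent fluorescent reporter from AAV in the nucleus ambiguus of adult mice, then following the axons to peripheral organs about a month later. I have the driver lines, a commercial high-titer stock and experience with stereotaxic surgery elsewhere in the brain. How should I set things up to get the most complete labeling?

Plan around keeping the animals well for the entire month. Concentrated virus seems the natural choice for long axons, but in the ventrolateral medulla AAV has been associated with abrupt toxicity two to three weeks after an uneventful operation.

For an AAV9-CAG reporter, work at roughly 1–2 × 10¹² vg/ml, typically one volume of stock plus nine of cold sterile PBS. Get coverage by distributing it, with 50 nl at each of three points about 300 µm apart along the nucleus and five minutes before every withdrawal. The total is 1.5–3 × 10⁸ vg per side, and the right side is enough for cardiac ganglia.

Get brightness from detection. Perfuse at three to four weeks, amplify the reporter with antibodies, mark ganglia with PGP9.5 and treat sections with 0.1% Sudan Black. Test sensitivity separately if you want whole mounts or native fluorescence.

The evidence is informal, with no dose-response curve, so try every new construct or lot for the full survival period. Assess body weight, breathing and behavior daily under preset humane endpoints, and scale back if delayed problems emerge.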